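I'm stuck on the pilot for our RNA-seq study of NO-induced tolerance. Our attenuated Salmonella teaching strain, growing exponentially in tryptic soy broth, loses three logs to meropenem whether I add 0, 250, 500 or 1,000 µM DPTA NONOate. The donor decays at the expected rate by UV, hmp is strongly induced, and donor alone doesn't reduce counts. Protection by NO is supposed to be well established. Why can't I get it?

My best bet is the medium. NO appears to protect by blocking respiration and lowering the proton motive force, but in rich broth Salmonella can retain enough to be killed, probably through fermentation or other electron acceptors. Induction of hmp shows only that NO was sensed.

I'd work through these in order:

1. Change the medium before raising the dose. Grow cells to exponential phase in TSB and in minimal salts with 0.4% glucose and any supplements your strain requires. At matched density and aeration, run untreated, 1 mM donor, meropenem and both, following OD and counts. Confirm that meropenem kills well in each.
2. Add a positive control. Try about 50 µM of the uncoupler CCCP, with and without meropenem, adjusted so it doesn't kill alone. Compare depolarisation by NO and CCCP in each medium using 1 µM DiSC3(5). Killing despite strong, sustained depolarisation would argue against this explanation for meropenem.
3. If only CCCP protects, increase the effective exposure. DPTA NONOate has a half-life of about three hours at 37 °C, and Hmp and oxygen may remove NO as fast as it appears. Start near OD600 0.05 with gentler shaking, or try the faster spermine NONOate.
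4. Adjust the timing. Add meropenem once growth stalls, probably 15 to 30 minutes after the donor, and count at 0, 0.5, 1, 2 and 4 hours to catch transient protection. Wash samples before plating.

Hold the RNA-seq until protection is reproducible, and include a control arrested another way to identify NO-specific responses.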